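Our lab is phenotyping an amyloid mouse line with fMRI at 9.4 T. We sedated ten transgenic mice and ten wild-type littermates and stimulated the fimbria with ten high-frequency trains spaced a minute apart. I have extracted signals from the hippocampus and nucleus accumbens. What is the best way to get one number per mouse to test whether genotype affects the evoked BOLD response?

Each mouse needs a label as well as a number. In sedated rats, this stimulation leaves the first hippocampal response elevated in about half of sessions, probably through afterdischarges. Late hippocampal responses are larger in those sessions too, so discarding the opening train won't make the animals comparable. That evidence comes from small rat groups under medetomidine, so check whether your mice behave similarly.

Hide the genotypes and plot each hippocampal trace relative to its initial baseline, without filtering out slow changes. If first-response recovery times fall into two clusters, label the sessions prolonged or brief. Give the accumbens the same label, even if its own signal recovers quickly. If there is only one pattern, don't split.

Your number for each region is the mean amplitude over trains five to ten, each calculated as 100 × (signal / baseline − 1) against the preceding 12 seconds. Confirm that those trains are stable, then compare genotypes within each class.

Also show class counts and the pooled comparison. Amyloid pathology could alter afterdischarge probability, which would be a finding itself and could bias the within-class test.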